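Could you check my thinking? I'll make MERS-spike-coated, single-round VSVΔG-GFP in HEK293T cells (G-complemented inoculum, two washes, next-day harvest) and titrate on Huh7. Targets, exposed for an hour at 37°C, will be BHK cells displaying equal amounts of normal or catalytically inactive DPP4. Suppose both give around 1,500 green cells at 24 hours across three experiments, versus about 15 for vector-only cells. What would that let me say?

My first question is whether leftover G-coated inoculum could explain the green cells, since two washes may leave some and BHK cells admit it readily. But it would enter vector-only cells equally well, as would particles taken up nonspecifically. Those routes together give about 15 cells, roughly 1% of the signal. They would need to rise a hundredfold specifically in DPP4-expressing cells to explain the result, which is implausible.

Next I ask whether saturation could hide a difference. Even a small well holds roughly 20,000 to 40,000 cells, so 1,500 is under a tenth of them, and targets are unlikely to be running out. The virus cannot spread, and 24 hours is ample for GFP expression. Abundant receptor could mask a subtle efficiency difference, but it would not rescue entry if catalysis were essential, and the mutant's surface level is matched.

I would conclude that DPP4 makes BHK cells about a hundredfold more susceptible to MERS-spike-mediated entry, and that its catalytic activity is not required, with no evident loss of efficiency at this expression level. That fits DPP4 acting as a binding receptor while other proteases activate spike. The claim covers pseudotype entry in these cells, rather than the full MERS coronavirus replication cycle.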